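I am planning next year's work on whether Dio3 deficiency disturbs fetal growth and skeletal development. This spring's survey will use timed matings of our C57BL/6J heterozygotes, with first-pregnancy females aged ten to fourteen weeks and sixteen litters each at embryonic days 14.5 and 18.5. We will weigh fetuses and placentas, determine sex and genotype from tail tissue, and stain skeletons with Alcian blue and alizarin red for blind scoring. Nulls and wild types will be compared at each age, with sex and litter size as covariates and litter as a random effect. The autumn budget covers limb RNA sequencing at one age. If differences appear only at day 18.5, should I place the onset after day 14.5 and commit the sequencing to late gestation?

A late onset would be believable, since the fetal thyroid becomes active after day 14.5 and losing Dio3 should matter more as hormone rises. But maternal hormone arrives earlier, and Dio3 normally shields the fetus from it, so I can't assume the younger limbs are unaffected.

Are my controls free of the deficiency I am testing? Much of that shielding happens in the uterus and placenta, and every wild-type fetus here has a heterozygous mother and, usually, mutant neighbours. If that alters the whole pregnancy, nulls and wild types could match at day 14.5 while both are abnormal. I can't tell whether this happens, but extra litters or finer assays within the same cross would not reveal it.

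I'll add concurrent wild-type by wild-type matings from our colony at both ages, matching maternal age and parity and setting litter numbers from between-litter variation. Their fetuses will remain a separate group, weighed and scored blind, with the dam as the replicate for comparisons between crosses.

If intercross fetuses already depart from that baseline at day 14.5, the disturbance is early and I'll sequence then, including both wild-type groups. If all groups agree closely until day 18.5, I'll sequence late and describe the effect as first detected there.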